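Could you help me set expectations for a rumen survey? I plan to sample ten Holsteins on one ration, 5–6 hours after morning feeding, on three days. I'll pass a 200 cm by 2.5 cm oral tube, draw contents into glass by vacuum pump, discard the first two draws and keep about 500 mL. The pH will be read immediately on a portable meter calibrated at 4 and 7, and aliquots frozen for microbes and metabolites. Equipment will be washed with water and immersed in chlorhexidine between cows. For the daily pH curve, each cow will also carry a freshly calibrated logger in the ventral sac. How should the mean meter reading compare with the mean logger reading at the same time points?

The logger reads ventral fluid in place, with its dissolved carbon dioxide retained. A 200 cm tube, part of which stays outside the mouth, will often reach only the cranial rumen or reticulum, where fluid is richer in saliva and poorer in fermentation acids. Discarding two draws removes most saliva collected during insertion, but cannot correct that location difference, roughly 0.1 to 0.3 pH units.

The fluid then passes under vacuum into an open vessel. Having equilibrated with gas containing roughly two-thirds carbon dioxide, it degasses, and bicarbonate consumes protons as it replaces the lost gas. The fatty acids, mostly ionised, stay behind. This could add roughly another 0.1 to 0.3 units, and immediate reading cannot undo loss during suction. Traces of wash water or chlorhexidine should barely affect the pH of 500 mL of buffered fluid.

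The meter mean should therefore exceed the logger mean, by roughly 0.2 to 0.6 units, even with both correctly calibrated. A logger value of 6.0 might accompany a meter value near 6.4. The loggers should be used to judge ventral acidity, with insertion depth and suction standardised and the offset estimated from paired readings.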